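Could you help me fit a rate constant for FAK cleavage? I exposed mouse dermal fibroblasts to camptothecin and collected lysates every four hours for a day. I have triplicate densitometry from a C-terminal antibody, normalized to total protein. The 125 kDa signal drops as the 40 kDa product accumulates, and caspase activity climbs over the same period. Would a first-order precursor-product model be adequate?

Hold the fit until you know that one band feeds the other. DNA damage can induce FRNK, a 40 kDa protein transcribed from within the FAK gene, while FAK disappears independently. Your antibody would detect both, and active caspases do not prove conversion.

Give camptothecin to cells verified to lack full-length FAK through an upstream disruption that leaves FRNK's transcription unit intact. If the band still rises, it needs no precursor, so model its synthesis and FAK loss separately. Fit a caspase cleavage rate only if the band requires FAK and disappears under confirmed caspase inhibition.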